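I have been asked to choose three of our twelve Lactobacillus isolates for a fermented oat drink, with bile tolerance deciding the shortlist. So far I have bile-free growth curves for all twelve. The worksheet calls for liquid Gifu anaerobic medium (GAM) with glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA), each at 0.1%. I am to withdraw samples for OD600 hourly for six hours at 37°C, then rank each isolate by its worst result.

A ranking by worst result may well be decided by GDCA, and that is the condition I need to change. GAM cultures with 0.1% GDCA can slowly set solid after looking normal at inoculation. I would then be choosing isolates from unrepresentative samples, with errors of unknown size and direction. Neither a blank nor plating those samples would rescue the shortlist.

First, I will halve GDCA to 0.05%, which should allow six hours of sampling. GCA, TCA and TDCA stay at 0.1%. TDCA has the same deoxycholate core as GDCA but remains usable at that level, even though a hydrolase producer may precipitate it on agar.

Second, I will run a six-hour pilot of every condition, inoculated and sterile, tilting and pipetting each hour. The evidence for solidification is thin and its mechanism is unknown, so I need to check our isolates and our batch. A sterile tube that gels implicates the medium. Gelling confined to cultures suggests acid production or bile salt hydrolysis. If anything thickens, I will discard its readings, lower that salt for all twelve isolates and pilot again.

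Third, I will subtract the matching sterile blanks and calculate 100 × treated OD600 / bile-free control OD600 at every hour. The ranking will use each isolate's lowest six-hour value. This measures relative turbidity, so any claim about killing will need colony counts.

The isolates can be compared fairly because they all face the same panel. If the product team also wants to know which salt is harshest, I will add all four at about 1 mM. If they require tolerance of at least 0.1% GDCA, I will find the minimum inhibitory concentration on MRS agar, covering about 0.1–0.75% with five days of anaerobic incubation.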